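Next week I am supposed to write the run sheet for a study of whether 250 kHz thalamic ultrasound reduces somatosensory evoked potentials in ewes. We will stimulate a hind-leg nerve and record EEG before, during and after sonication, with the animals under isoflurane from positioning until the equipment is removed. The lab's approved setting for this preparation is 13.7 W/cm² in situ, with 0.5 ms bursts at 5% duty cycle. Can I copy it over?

Yes, I can. That intensity becomes a problem in awake ewes, most of which shake their heads or move suddenly and need it turned down one animal at a time. Ours will be anesthetized for every sonication. There will be no waking behavior to disturb, and a behavioral tolerance test would tell me nothing. Lowering the dose would only take us away from the established protocol.

So the preparation is routine. I'll verify the transducer's output in water, where I need about 53.5 W/cm² pulse-average intensity to give 13.7 W/cm² after the sheep skull factor of 0.256. I'll check the targeting and make sure that the coupling gel has no trapped air.

Anesthetic depth and body temperature both affect evoked potentials, so I'll ask for them to be held steady and logged. I'll keep the nerve stimulus constant, collect a stable baseline, and include off-target and no-ultrasound blocks in random order. Then I'll compare averaged amplitudes across conditions. The approved intensity goes on the run sheet unchanged.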